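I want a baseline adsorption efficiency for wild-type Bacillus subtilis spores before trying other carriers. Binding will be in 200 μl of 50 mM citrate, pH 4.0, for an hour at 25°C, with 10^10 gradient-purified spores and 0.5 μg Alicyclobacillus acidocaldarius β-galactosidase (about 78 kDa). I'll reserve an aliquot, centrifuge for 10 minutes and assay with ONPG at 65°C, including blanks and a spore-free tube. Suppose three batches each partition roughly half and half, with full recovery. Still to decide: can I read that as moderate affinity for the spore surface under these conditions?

An even split could also arise if the spores ran out of room. However, 0.5 μg of a 78 kDa protein is about 6.4 pmol, or 4 × 10^12 molecules, which is only about 400 per spore. At roughly 40 nm² each, they would cover about 0.016 μm² of a surface of several square micrometres, well under 1%. Saturation would require unusually scarce sites, which is unlikely for adsorption to a broadly charged, hydrophobic coat. Full recovery argues against inactivation, and the spore-free tube checks for precipitation. So yes, I can read this as moderate affinity under these conditions and use about 50% adsorption as my baseline at this spore concentration.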